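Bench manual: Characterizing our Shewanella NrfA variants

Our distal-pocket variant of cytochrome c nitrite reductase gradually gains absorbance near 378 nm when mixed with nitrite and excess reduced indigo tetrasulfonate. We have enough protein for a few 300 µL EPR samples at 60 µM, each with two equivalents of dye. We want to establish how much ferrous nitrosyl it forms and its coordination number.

A tube mixed and promptly frozen would suggest that most active sites cannot form the nitrosyl. In fact, accumulation can take over an hour, while NO escapes and turnover exhausts the dye. Without added NO, expect to miss half or more of the signal.

1. Dissolve diethylamine NONOate (DEANO) to 20 mM in anaerobic NaOH at pH 11 or above, because neutralization releases its NO.
2. Hold 60 µM enzyme, 2 mM nitrite and 120 µM reduced dye in anaerobic 50 mM HEPES, pH 7, for 30 minutes so that reduction starts first.
3. Add 27 µL of DEANO per 273 µL, giving 1.8 mM. This is the decisive step, since excess NO pushes dissociation backward.
4. Cap for 60 minutes before freezing anaerobically. Slow proximal ligand loss probably draws the unfavorable reduction along.
5. Double-integrate against Cu-EDTA near 100 K without saturation, correcting for dilution, because full occupancy is not established for every variant.

A sharp triplet at g = 2.01 with a broad feature near 2.07 marks five-coordinate nitrosyl, which may lie off the catalytic cycle.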